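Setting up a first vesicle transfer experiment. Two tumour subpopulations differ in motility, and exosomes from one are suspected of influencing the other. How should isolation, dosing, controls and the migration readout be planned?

Start by testing whether vesicles from the more motile population speed up the slower one.

1. Condition about 50 to 100 mL per population for 24 to 48 hours in serum-free or EV-depleted medium, recording cell number and viability. Process unconditioned medium alongside as a blank.

2. Clear at 300 g for 10 minutes and 2,000 g for 20, concentrate on a 100 kDa filter, and purify by size exclusion. Pelleting at 100,000 g with a wash suits larger volumes, but causes more aggregation.

3. Count particles and blot for CD9 or CD63, TSG101 and calnexin, which should be depleted.

4. Pretreat recipients for 24 hours with 10⁸, 10⁹ and 10¹⁰ particles per mL, keeping volumes equal.

5. Include buffer, the blank and the slow cells' own vesicles at matched doses, which tests donor specificity. Compare whole and vesicle-depleted conditioned medium to catch soluble effects.

6. Recipients' own exosomes and growth factors may mask a response, so also test the blank and each population's top dose with GW4869 present throughout, matching DMSO. Try 10 to 20 µM, confirming that secretion falls and viability holds. A response only under inhibition means vesicles support migration when the recipients' supply is low.

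7. Seed about 50,000 cells per 8 µm, 24-well Transwell, with serum-free medium above and 10% serum below. Count migrated nuclei blind, using triplicate inserts and three independent preparations. Check proliferation in parallel. Scratch assays are better if the cells move as sheets.

Before spending any vesicles, run both populations untreated for 6, 12 and 24 hours, and choose the time that separates them best.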